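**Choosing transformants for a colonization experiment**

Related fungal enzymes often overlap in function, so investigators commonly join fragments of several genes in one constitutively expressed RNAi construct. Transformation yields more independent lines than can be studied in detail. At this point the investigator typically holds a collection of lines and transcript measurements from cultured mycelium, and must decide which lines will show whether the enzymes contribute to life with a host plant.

A shortlist drawn from culture data may label a line as silenced for genes that it expresses freely in the plant. Knockdown can depend on growth conditions, and a target strongly reduced in a flask may exceed wild-type levels in the host, possibly through cross-regulation within the family. Neither a constitutive promoter nor a plant-extract medium removes this risk. Lines should therefore be selected by measuring every target where the phenotype will be scored.

1. Follow wild type through colonization, and choose early and established stages that cover the induction of all targets.
2. Inoculate hosts with the candidates, wild type and an empty-vector control, using three or more biological replicates. Harvest colonized tissue. Free-living cultures serve only for comparison and for detecting growth defects.
3. Quantify each target and untargeted paralog, using primers outside the cloned fragments.
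4. Calculate ΔCq as target Cq minus the mean Cq of stable, fungus-specific references. Subtract wild-type ΔCq from the same condition and time to obtain ΔΔCq. At efficiencies near 100%, relative expression is 2^(−ΔΔCq).
5. Rank the lines on their host values for each gene, because averages conceal overexpression. Weigh abundance as well, since a highly induced transcript may remain minor.
6. If the same genes escape throughout, rebuild the construct or confine the conclusions to those silenced.
7. Repeat the measurements during phenotyping, assay total enzyme activity where feasible, and require agreement among independent lines. Normal colonization cannot establish that a family is dispensable when some members have escaped.

The evidence for condition-dependent silencing is limited to a few plant pathogens, and its extent in mutualists is uncertain. Comparing host and culture values shows whether it affects a given fungus. Lines sharing a construct may also fail alike, leaving no better candidate. When the phenotype is itself scored in culture, screening in that medium is enough.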